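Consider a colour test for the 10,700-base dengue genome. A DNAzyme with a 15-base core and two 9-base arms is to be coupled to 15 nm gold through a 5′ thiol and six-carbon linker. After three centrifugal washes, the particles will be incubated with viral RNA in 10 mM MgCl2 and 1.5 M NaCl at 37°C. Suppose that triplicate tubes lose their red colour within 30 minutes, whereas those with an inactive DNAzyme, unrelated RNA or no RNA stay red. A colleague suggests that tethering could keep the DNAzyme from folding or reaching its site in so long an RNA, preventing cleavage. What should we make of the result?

Suppose I called this a success and was wrong. Could tethering be the reason? Crowding on the gold and folding of the long RNA could certainly slow cleavage. But if they prevented the reaction, the active tubes should stay red like the inactive ones. They don't, so any hindrance is too small to stop the test. The DNAzyme also needs access to only about 18 bases, however long the genome is.

What could the controls miss? The active particles might be a less stable batch after washing, but they stay red with unrelated RNA or none, which excludes salt-driven collapse alone. Binding without cutting might cause aggregation, but an inactive DNAzyme with the same arms should bind similarly. I would need the core change to alter binding or particle stability only in the presence of viral RNA, which is possible but less likely than a dependence on catalysis.

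I would read this as specific detection of dengue RNA that depends on the active DNAzyme, with tethering leaving enough activity for a 30-minute readout. Colour is indirect evidence of cutting, so an RNA fragment analysis would be needed to demonstrate cleavage itself, but the colleague's objection doesn't undermine the result.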